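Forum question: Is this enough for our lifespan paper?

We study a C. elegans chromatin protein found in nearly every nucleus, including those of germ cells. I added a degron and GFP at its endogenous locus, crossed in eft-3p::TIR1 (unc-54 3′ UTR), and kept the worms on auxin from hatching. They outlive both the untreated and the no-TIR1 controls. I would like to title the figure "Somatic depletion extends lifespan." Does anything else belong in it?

Best answer: Add a germline measurement. That driver is nominally somatic, but under auxin it can strongly deplete tagged proteins in germ cells, which could explain your longevity. Your survival controls cannot exclude this. Evidence is limited and labs' results are mixed, so check your own protein. Quantify germ cell GFP under your lifespan conditions against tagged worms without TIR1, subtracting untagged background from both. Then compare germline-only depletion (sun-1p::TIR1) with single-tissue depletion, such as intestinal ges-1p::TIR1, measuring each likewise. Keep your title if somatic depletion extends life while germline protein remains intact.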